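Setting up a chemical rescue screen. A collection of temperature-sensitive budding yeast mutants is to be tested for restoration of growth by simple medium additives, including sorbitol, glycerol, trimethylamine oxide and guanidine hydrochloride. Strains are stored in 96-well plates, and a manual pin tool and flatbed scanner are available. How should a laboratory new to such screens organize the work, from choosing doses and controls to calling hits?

Start with a pilot of wild type and a dozen mutants. Try 0.5 and 1 M sorbitol, 5 and 10% glycerol, 0.1 to 0.5 M trimethylamine oxide, and 1 to 5 mM guanidine, all in YPD. Check toxicity at every temperature, but choose doses at the restrictive one. Guanidine at 3 mM can inhibit even wild type near 22°C yet still rescue mutants at 37°C.

Group strains by restrictive temperature. Pin diluted cultures in triplicate at permissive, just restrictive and 2°C higher temperatures, with matched additive-free plates, scattered wild-type controls and filler borders. Keep stacks short and scan daily for three days.

Measure growth with gitter or ImageJ, normalize to wild type, and shortlist strains reproducibly doubling their untreated growth. Check raw sizes too, since inhibited controls inflate ratios.

Confirm by serial dilution spotting. Retest guanidine hits after drug withdrawal, because persistent rescue suggests prion loss or a suppressor.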